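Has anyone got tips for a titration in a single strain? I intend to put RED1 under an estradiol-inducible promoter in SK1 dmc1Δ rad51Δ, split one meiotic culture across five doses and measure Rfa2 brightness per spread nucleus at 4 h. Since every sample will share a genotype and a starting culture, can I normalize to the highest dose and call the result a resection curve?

No. In this background, less Red1 means more nuclei with large, DAPI-poor Rfa2 clumps, and normalizing cannot cancel something that varies with dose. Clumps are plentiful even in rad50S cells, where breaks stay unresected. Plot their frequency among at least 100 Zip1-positive nuclei per dose, apart from foci and tracks, with a matched rad50S control.

Get your resection curve from a CCT6 Southern blot. At each dose, take the lane fraction in bands running above the parental band, subtract its 0 h value, and interpret it alongside an independent measurement of breaks.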